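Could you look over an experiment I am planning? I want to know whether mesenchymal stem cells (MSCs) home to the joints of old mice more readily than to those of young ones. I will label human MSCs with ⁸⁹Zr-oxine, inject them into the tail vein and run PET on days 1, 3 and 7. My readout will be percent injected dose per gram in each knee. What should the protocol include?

It needs deferoxamine. Zirconium escapes from labeled MSCs and settles in bone, so knees glow within days even without homing. Deferoxamine removes nearly all of that false signal by about day 3.

First, culture labeled cells for seven days with and without the drug, measuring viability and radioactivity in cells and medium, since the effect of such long exposure is unsettled. If retention or viability drops, try a lower exposure or confirm tissue cell numbers by donor-specific qPCR.

At each age, give the main group 50 mg/kg intramuscularly 30 minutes before the cells, then three times daily through the last scan. Keep an unchelated comparison group at each age too. Include mice given free ⁸⁹Zr with and without the drug to test clearance, but do not subtract their remaining signal as background.

At necropsy, count marrow separately from bone and run human-specific qPCR, because dead cells with intact membranes can hold label. Compare the chelated groups on days 3 and 7, and conclude that age affects homing if donor DNA supports the difference.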